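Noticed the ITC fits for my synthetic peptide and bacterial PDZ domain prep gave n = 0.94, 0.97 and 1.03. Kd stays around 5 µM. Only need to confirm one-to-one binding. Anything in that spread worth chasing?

No, values of 0.94, 0.97 and 1.03 are just what one-to-one binding should give. They average 0.98 with a standard deviation of about 0.05, which is within the usual uncertainty in protein and peptide concentrations, and a reproducible Kd of 5 µM is typical for a PDZ domain with a peptide.

Provided n was allowed to float and the single-site fits show no systematic residuals, you are done. Report n = 0.98 ± 0.05 from three titrations, along with the mean Kd and its spread, the concentrations, buffer and temperature, and a representative thermogram with its fit.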